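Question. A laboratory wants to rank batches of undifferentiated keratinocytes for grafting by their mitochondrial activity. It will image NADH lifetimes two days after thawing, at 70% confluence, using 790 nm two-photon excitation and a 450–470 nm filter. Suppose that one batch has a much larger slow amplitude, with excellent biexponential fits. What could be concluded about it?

Model answer. The ranking equates one portion of a signal with one substance, although the specimen contains many. Wherever two substances give overlapping signals, more of either reads as more of the target. Raman measurements of bone overstate mineral in this way, because the organic matrix scatters into the window used for phosphate.

Keratin makes up roughly a fifth of basal keratinocyte protein, emits with NADH and overlaps mitochondria in images. Its 1.5 ns decay joins the slow component, so a batch that is merely richer in keratin could be ranked as the most active. We could conclude only that it has proportionally more long-lived fluorescence.

Bone's bands can be separated by fitting, but keratin can hide as bound NADH in an excellent fit, and a third exponential cannot be trusted to extract it. Since interference grows steeply from about 780 nm, repeat at 720–750 nm. Confirm that choice with a 725–810 nm sweep alongside fibroblasts, and immunoblot each batch for keratin before reading the ranking as metabolic.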